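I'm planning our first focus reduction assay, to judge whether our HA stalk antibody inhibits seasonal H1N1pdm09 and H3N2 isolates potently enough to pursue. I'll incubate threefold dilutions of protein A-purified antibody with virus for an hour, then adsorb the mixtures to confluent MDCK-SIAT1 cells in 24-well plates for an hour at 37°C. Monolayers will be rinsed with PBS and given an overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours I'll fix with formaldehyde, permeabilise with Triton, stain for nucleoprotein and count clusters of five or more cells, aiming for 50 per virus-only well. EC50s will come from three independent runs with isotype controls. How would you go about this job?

We can start by tracing what each step does to the virus and the antibody. Protein A elution exposes IgG to acid, but promptly neutralised antibody usually tolerates that. Trypsin could nick the antibody, although native IgG is fairly resistant at the concentrations used for influenza. BSA avoids the inhibitors that serum would bring, and SIAT1 cells suit recent H3N2 isolates. Avicel limits convection while letting proteins diffuse, and fixation comes too late to alter infection.

The PBS rinse deserves more thought. It removes unadsorbed virus, but it also removes free antibody, and the overlay puts none back. Our antibody therefore acts on the inoculum, while roughly two or three rounds of replication proceed essentially without it.

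Does that matter for a stalk antibody? Such antibodies generally allow attachment and then block fusion in the endosome. Antibody already bound can travel in with the virion, so we should still detect entry neutralisation. However, stalk antibodies can also hinder cleavage of new HA0, impede release by obstructing neighbouring neuraminidase, and neutralise progeny. All of these require antibody to be present after adsorption. With the current overlay, any virion that escapes initially can make a full-sized focus. With antibody maintained, that infection might never reach our five-cell threshold. We could therefore obtain a reproducibly high EC50 and discard a useful antibody, and isotype controls would not reveal the problem.

I would make one change: keep the rinse, but add antibody to each well's overlay at the same final concentration as in its inoculum, doing likewise for the isotype control. We should describe the resulting EC50 as inhibition of entry and spread together. I am fairly confident that the original design risks understating potency, although how much depends on this antibody's mechanism and how quickly it dissociates.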